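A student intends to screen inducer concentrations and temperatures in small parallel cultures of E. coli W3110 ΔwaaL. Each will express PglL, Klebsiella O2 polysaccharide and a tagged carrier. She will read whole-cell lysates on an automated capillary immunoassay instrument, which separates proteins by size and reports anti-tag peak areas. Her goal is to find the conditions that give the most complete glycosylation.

**1. What should she measure before launching the screen?**

She needs the starting conversion. She should run one induced sample and a control without PglL, both within the detector's linear range. The PglL-dependent area at sizes above the unmodified peak, divided by the entire carrier area, gives that fraction. A waaL deletion suffices in some systems, so she should not presume the answer.

**2. If only about a tenth is modified, what would her screen overlook?**

Every culture shares the same chromosome. Its remaining O-antigen genes, wbbH-wbbL, suppress glycosylation with PglL and O2, whichever instrument reads the result. Competition for precursors is one possible reason, though that is conjecture. Removing the block can bring conversion to about nine tenths, and varying induction never tests this.

**3. How should she act on the first reading?**

If most carrier is modified, she should screen in her existing host. If little is, she should verify that O2 is being made, delete the five genes with lambda Red, and compare conversion and yield per litre against the parent. She should then run the screen in the superior strain.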